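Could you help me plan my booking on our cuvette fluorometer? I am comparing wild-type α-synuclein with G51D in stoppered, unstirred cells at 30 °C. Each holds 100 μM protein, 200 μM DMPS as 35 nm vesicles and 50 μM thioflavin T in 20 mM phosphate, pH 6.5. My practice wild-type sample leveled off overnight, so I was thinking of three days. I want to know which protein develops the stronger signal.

Reserve 25 days, and collect at least 400 h of data. In this mixture G51D can sit at baseline for about 200 h and then become 50 or more times brighter than wild type, so three days would probably give you the opposite answer.

Set the slits and detector voltage so that your practice plateau falls below 1% of full scale, and keep them fixed. A saturated detector draws a convincing false plateau. Include 0.01% sodium azide, seal the cells tightly, and read every 20 minutes, closing the shutter between readings.

Take a circular dichroism spectrum at the start. Keep parallel samples for further spectra and electron microscopy at 200, 400 and 600 h, because fibrils can change under a steady signal.

After 400 h, consider finishing only if both proteins have risen and then held level for 100 h. That margin is unvalidated, so check it against your structural samples. Compare the proteins at several matching times, and confirm any late climb with a fresh preparation, stronger β-sheet signal and visible fibrils.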